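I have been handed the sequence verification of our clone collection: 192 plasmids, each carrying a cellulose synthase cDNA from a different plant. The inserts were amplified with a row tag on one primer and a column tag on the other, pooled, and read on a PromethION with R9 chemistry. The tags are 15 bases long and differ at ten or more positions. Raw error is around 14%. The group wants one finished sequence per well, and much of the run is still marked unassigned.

My first instinct is to allow four edits per tag, since 2 × 4 + 1 is below ten, and let polishing handle any strays. But that arithmetic needs a correctly located tag with no more than four errors. These reads can carry more, indels shrink the separation, and the search can hit flanking sequence. I would be feeding other wells' homologues into each consensus, which could make it around ten times less accurate.

So I will demand both row and column tags, within two edits each, and set primer tolerance independently. After quality and length filtering, I need 30 reads per well and would like at least 100. Wells under 30 get one attempt at three edits, then go back on the sequencer. I will cluster each well's reads to look for foreign inserts before polishing.

Is 100 enough here? I can repeatedly subsample a few deep wells, compare with Sanger sequences, and see where error flattens. These cutoffs have narrow support, so I should also check whether foreign inserts jump as tolerance rises.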